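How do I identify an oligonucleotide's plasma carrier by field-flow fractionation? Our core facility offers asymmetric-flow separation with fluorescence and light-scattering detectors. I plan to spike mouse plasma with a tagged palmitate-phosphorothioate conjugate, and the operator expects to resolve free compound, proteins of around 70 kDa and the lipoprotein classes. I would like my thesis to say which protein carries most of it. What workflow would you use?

Most people would first inject an albumin standard and see whether the fluorescence lines up with it. That cannot identify the carrier, because your instrument separates by size, and light scattering mostly reports the bulk protein in a fraction. By size exclusion, this kind of conjugate can remain mainly at 60–80 kDa even in albumin-knockout mouse plasma. Carriers of similar size will overlap in your channel too. Possible ones include histidine-rich glycoprotein (HRG), whose human form binds with low-nanomolar affinity, and the weaker but more abundant transferrin.

I would proceed in this order.

1. Determine Kd for albumin, HRG, transferrin and lipoproteins, with both conjugated and lipid-free oligonucleotide. Use fluorescence polarization with 2 nM labeled probe in 1× DPBS, after at least 30 minutes at 25°C.

2. Score each carrier as binding-site concentration divided by Kd. Score them again without albumin, allowing for changes in the rest. Knockout plasma has roughly double the amount of nearly every other protein. Treat these scores as a rough guide for trace doses.

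3. Fractionate normal and albumin-free plasma in the same session, alongside free-probe and unconjugated controls. Verify that no albumin remains. This comparison matters most, and you should not assume that acutely depleted plasma will behave like knockout plasma.

4. If the signal shifts to lipoproteins or free probe, add albumin back. Reversal points to albumin as the main carrier. If the peak stays put and is distinct from free probe, other carriers can produce it, although albumin may still be involved normally.

5. If lipoproteins score well but show little signal, run the conjugate with isolated lipoproteins, with and without the other proteins. Losing the signal both times suggests dissociation during separation. Losing it only with the proteins suggests competition.

6. Selectively remove and restore the remaining top candidates.

Put a protein's name in your thesis when depletion and add-back identify it, and write "60–80 kDa complex" until then.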